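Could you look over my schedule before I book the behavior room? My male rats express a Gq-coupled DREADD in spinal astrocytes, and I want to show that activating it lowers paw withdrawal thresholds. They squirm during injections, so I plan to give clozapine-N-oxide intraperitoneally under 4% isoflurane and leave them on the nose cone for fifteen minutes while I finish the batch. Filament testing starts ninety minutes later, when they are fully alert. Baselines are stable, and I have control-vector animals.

Drop the isoflurane. Habituate the rats to restraint, inject them awake, and let them move freely at once, recording activity for at least 15 minutes. Touch and movement early in astrocyte activation appear to make nociceptive synapses strengthen, whereas without that input they weaken. On your schedule, expect thresholds near baseline at ninety minutes and on following days, however alert the rats are. Anesthetizing the controls equally cannot restore the effect. If you must keep an anesthetized group, add an awake-dosed positive control, and include control-vector rats under both conditions.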